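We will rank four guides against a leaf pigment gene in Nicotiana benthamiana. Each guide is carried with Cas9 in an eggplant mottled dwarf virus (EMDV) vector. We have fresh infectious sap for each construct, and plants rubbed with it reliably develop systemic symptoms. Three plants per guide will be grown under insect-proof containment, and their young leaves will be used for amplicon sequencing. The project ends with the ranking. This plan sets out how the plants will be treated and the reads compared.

Editing measured in a leaf depends on how thoroughly the vector has infected it, as well as on the guide. This becomes a problem in a host such as tobacco, which is hard to inoculate with EMDV by rubbing. There, the remedy is to use tobacco as a rootstock and inoculate a healed N. benthamiana scion.

Our target is N. benthamiana itself, and rubbing already infects it reliably. A graft would add handling without removing any barrier, so we will inoculate directly.

We will rub two leaves on each of a set of equally aged plants, rinse them, and collect young symptomatic leaves at the same interval after systemic infection. For every target copy, we will divide indel reads by total reads. Guides will be ranked by their mean across plants, with individual values shown and close results treated as unresolved.

Leaf values would overstate the yield of edited plants from tissue culture. Because we will regenerate nothing, we will report the frequencies as measured, without a discount.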